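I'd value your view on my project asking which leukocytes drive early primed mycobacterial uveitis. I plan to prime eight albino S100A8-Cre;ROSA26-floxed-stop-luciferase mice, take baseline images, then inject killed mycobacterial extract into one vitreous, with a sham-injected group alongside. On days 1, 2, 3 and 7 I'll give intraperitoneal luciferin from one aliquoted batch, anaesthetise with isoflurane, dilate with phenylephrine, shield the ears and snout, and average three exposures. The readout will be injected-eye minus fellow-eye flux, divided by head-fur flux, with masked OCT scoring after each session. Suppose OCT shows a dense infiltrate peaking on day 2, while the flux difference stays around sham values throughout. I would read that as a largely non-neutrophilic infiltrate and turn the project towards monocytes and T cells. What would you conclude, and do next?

Light from these eyes requires a living, recombined cell with luciferase, ATP, oxygen and luciferin, plus a clear path to the camera. OCT only requires material that scatters light. I therefore need to consider whether an eye full of neutrophils could look crowded on OCT and still stay dark.

Several explanations seem weak. Albino mice remove melanin absorption, dilation opens the pupil, shielding limits stray light, and one luciferin batch limits drift. S100A8-Cre labels neutrophils well, and imaging on days 1 to 3 should catch an early wave. Priming could increase neutrophil signal throughout the head, and dividing by fur flux might then shrink a real difference, although I doubt that would erase a strong one.

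Conditions inside the eye worry me more. The vitreous is avascular and low in oxygen, and a dense infiltrate would consume much of what remains. Neutrophils also die quickly, losing ATP while remaining visible on OCT. Luciferin must diffuse to them, and although inflammation makes the ocular barriers leakier, adequate delivery is unproven. Corneal haze, fibrin, blood or a pupil bound by adhesions could further reduce the collected light. Several of these losses would be greatest just when disease peaks.

If neutrophils really were scarce, I would expect flux near sham values, but I would expect the same if they were abundant and undetectable. Neither baseline nor sham imaging establishes that this system can detect a known intraocular neutrophil infiltrate. Nothing measured identifies monocytes or T cells, and neutrophils are very plausible two days after a mycobacterial challenge.

I would conclude that the composition remains unknown, and I am confident that redirecting now risks following a false negative. My one addition would be to collect injected and sham eyes on day 2, straight after imaging, for flow cytometry with CD45, CD11b, Ly6G, Ly6C, CD3 and a viability dye, accounting for dead cells too. I would redirect only if that shows neutrophils to be a minority.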